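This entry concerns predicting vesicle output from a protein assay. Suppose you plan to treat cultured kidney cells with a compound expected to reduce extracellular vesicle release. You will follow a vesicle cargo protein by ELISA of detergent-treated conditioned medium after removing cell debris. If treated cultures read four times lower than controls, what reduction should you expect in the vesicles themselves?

The reduction could be fourfold, larger or smaller, because the ELISA counts any free cargo protein along with that in vesicles.

A mismatch of this kind can occur with HIV-1 p24 from HeLa cells, where the Vpu effect is about 5–8-fold in medium but can reach about 20-fold in pellets. Its cause is not established and results differ between labs, so for vesicles it is a risk to test in your own cultures.

To test it, reserve some cleared medium before adding detergent, and pellet equal volumes under conditions validated for your vesicles. Measure the reserved input, pellet and remaining liquid in the same assay and buffer. If the parts do not sum to the input, correct losses or interference. Assay the cells as well, to see whether treatment changes total cargo production.

Next, find each condition's pelletable share, f = pellet/input. The pellet reduction is 4 × f(control) / f(treated). Equal shares leave it at fourfold. Report differing ratios together with recovery, and describe medium-only data as a change in released cargo protein.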